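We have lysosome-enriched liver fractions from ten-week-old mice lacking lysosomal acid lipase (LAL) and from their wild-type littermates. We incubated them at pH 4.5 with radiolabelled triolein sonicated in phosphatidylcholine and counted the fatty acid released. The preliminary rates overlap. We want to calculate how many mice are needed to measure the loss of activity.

Most people would put the observed difference Δ into n = 16(SD/Δ)² + 1, the approximate group size for 80% power. First consider where Δ comes from.

Write the wild-type rate as aL + R, where L is fully activated LAL activity, a is the fraction the emulsion supports, and R comes from other acid lipases. Knockouts have only their own remainder, R′. Thus Δ = aL − (R′ − R).

LAL needs negatively charged phospholipids, so phosphatidylcholine alone makes a small. Compensation or altered fraction composition may raise R′ enough to cancel aL. Knockouts can then look normal however many you breed.

Therefore, raise a. Emulsify 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Estimate aL as the vehicle rate minus the rate with 20 µM Lalistat 2, an LAL inhibitor. Reserve plain phosphatidylcholine for studying R.

Evidence for complete masking is limited, so pilot both emulsions on your fractions. Calculate n from the Δ and standard deviation obtained with the charged emulsion.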